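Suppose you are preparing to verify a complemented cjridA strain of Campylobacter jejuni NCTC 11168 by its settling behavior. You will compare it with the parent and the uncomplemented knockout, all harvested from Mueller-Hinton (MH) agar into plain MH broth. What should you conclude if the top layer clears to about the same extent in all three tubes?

You cannot judge rescue unless the knockout differs from the parent. Plain MH, PBS and 48-hour readings may all mask its partial defect, although support for this is only informal. The defect does show reproducibly in MH with 0.002% Tween-20 at 24 hours. Repeat under those conditions with an aflagellate control added, and compare the percentage drop in top-layer OD600. The knockout should fall between the parent and that control. If it still matches the parent, compare media and earlier readings. Accept complementation only when the knockout settles less and the complemented strain settles like the parent.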